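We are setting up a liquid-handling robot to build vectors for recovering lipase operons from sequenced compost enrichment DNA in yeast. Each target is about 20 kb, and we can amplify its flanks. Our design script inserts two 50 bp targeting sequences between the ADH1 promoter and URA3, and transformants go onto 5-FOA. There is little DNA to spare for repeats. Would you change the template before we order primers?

Yes, I would lengthen the homology and move it. Such short hooks may recover nothing from mixed DNA, and their present position holds only about 130 bp. Dropping URA3 to make room would mostly give you empty plasmids.

Have the script specify a 1 kb left arm, the promoter, a short linker with a unique cut site, URA3 and a 1 kb right arm, in a backbone with no other cassette. After cutting, a vector that merely rejoins expresses URA3 and is eliminated by 5-FOA. One that recombines through both arms exchanges the cassette for the operon, even though the arms are not terminal.

For each target, retain complete upstream regions, keep the arms in their native order and orientation, and ensure that both fall on one restriction fragment. Combine 0.1–0.2 µg linear vector with 2–4 µg digested DNA per spheroplast transformation, and select for the backbone marker with 1 mg/ml 5-FOA.

This layout has had little testing, so pilot a few targets. Check their ends and middles by PCR, and confirm the plasmids by digestion.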